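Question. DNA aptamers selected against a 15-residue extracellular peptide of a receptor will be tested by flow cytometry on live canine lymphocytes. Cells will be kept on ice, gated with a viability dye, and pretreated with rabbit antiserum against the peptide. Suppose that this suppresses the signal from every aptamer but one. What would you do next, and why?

Model answer. Dead cells commonly take up DNA probes, but the viability gate already excludes them. The weaker point is the assumption that occupying part of a target makes all of it unavailable. Independently obtained binders can settle side by side, and then neither hinders the other. Anti-peptide serum can leave such room in tissue sections, and I would suspect it here, since 15 residues could hold two epitopes. The exceptional aptamer might then be dropped despite recognising the receptor.

Failure to block is insufficient evidence of another target. I would immobilise the antibodies on protein A, load one portion with 3 µM peptide, wash, and add 1 µM aptamer to loaded and unloaded beads. After washing, greater qPCR recovery from loaded beads would support a second site, provided a suppressed aptamer showed little enrichment. I would also stain cells with aptamer premixed with soluble receptor ectodomain, starting at a 50-fold molar excess. Receptor-specific fluorescence should decline, while an aptamer against another surface protein should be unaffected.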